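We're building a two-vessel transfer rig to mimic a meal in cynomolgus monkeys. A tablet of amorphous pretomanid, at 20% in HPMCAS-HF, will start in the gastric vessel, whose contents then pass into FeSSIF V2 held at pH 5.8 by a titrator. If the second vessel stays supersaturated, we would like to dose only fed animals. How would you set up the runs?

Vary the titrator's set point across pH 5.0, 5.5, 5.8 and 6.0, the span reported for fed monkey intestine. This dispersion supersaturates at 5.8 but manages only about crystalline solubility at 5.0–5.5, which your fixed setting would miss.

Run crystalline drug alongside, aim for twice its solubility in the receiving vessel, and stir at 75 rpm and 37 °C. Compare rates and plateaus.

Meals delay this formulation's absorption and tend to reduce it, whether or not intestinal pH proves responsible. Keep a fasted arm, match the dosage forms, and include blood draws between 8 and 24 hours.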